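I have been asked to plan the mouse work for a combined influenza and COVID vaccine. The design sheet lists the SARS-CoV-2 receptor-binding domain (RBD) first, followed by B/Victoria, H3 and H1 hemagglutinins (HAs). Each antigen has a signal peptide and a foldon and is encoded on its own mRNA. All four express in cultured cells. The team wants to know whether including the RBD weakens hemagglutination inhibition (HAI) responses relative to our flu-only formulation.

Does it matter that the RBD comes before B on this sheet? It would if they were translated as one fusion protein. In that case, a domain ahead of B HA can reduce titers against B and sometimes its neighbor, even with foldons between them, and I would move B to the front.

Here, though, four mRNAs make four proteins. B HA already follows its own signal peptide, and its place on the sheet has no physical meaning. I will use the constructs as supplied.

What I need is an ordinary comparison of mixtures. I will immunize groups concurrently with the three HA mRNAs, with or without the RBD mRNA, holding each HA dose and the schedule constant. I will measure HAI for each strain and check RBD-binding IgG.

For each strain, I will subtract the flu-only group's mean log2 titer from the combination group's to obtain d, then report 2^d with its confidence interval. If a response drops, I will look at dose, formulation and expression in the mixture.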